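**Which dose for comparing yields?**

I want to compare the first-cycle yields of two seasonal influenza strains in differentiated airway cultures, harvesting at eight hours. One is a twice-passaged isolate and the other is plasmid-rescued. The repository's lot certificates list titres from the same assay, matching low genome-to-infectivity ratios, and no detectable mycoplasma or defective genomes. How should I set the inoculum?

**Best answer**

Incomparable titres are the usual concern, but yours come from the same assay. Differing origins are more interesting, since preparations can carry unlisted activities, as when a fucose-removing enzyme misidentifies sugar chains, probably through a contaminating enzyme. In multicycle curves, a passaged isolate can look inferior at an MOI of 0.01 yet equal at 0.001, probably because of defective particles. That is why those comparisons need a series starting at 0.001.

For this to mislead you, one stock must carry an unrecognised excess of such particles. Single-cycle work needs a high dose and relies on direct stock checks to exclude that excess, and your certificates already supply them.

Use the ordinary design. Count the cells, give both viruses one high MOI, such as 3, on at least three inserts each, wash off the inoculum and harvest at eight hours.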